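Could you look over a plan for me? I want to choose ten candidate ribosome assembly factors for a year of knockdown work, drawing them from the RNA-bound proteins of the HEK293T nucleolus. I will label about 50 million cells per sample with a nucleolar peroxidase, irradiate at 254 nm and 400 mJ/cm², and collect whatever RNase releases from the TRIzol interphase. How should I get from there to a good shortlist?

Replace the irradiation with 0.1% formaldehyde for 10 minutes at room temperature, applied after labeling and quenched with 125 mM glycine for 5 minutes. On HEK293T blots, this recovers much more protein than your UV dose, while recovery still requires RNase and neither histone H3 nor actin is enriched. Starting with UV risks losing candidates before you rank them. A formaldehyde hit might be held through another protein, however, so it does not establish RNA contact. Build the shortlist with formaldehyde, then test your ten choices by UV capture beside uncrosslinked cells.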